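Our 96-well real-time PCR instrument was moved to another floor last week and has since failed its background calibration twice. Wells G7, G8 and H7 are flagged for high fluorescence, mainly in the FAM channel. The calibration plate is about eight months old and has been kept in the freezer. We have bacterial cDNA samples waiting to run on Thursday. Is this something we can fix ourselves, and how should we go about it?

Yes, very probably. Three adjacent wells that are bright in FAM usually mean residue in the block, such as dust, marker ink or spilled reaction mix. A dirty calibration plate is next most likely, and optical damage from the move is a distant third.

1. Check the plate's expiry date, bring it to room temperature, spin it down and inspect the seal and underside. Use powder-free gloves.
2. Run the background read, then repeat with the plate rotated 180 degrees. If G7, G8 and H7 stay high, the problem is in the instrument. If the signal moves to B6, B5 and A6, replace the plate. Many instruments accept a homemade one with 50 µL of deionized water per well, but check your manual.
3. If the signal stays put, switch off, unplug, let the block cool and access it as the manual describes. Pipette a little deionized water up and down in those wells and their neighbors, remove it and dry with a lint-free swab.
4. Retest, and if needed repeat with 95% ethanol followed by water. For stubborn residue, use 10% bleach only if the manufacturer allows it, and rinse thoroughly.
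5. Let the wells dry completely and recalibrate, ideally with a fresh plate, since the old one can carry residue back into the block.

If the same wells still fail, inspect the heated cover above them and call service, leaving the internal optics alone. Also check whether your model needs other calibrations after a move, such as region of interest, uniformity or dye calibration. Do that today in case you need to order or borrow plates.

Before Thursday, run one familiar template in the three wells and a dozen others. Cq values within about 0.3 cycles of the mean are reassuring. If only those three misbehave and the software allows a run, leave them empty. Otherwise, borrow an instrument and keep each complete comparison on it. Your cDNA will be fine at −20 °C meanwhile.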